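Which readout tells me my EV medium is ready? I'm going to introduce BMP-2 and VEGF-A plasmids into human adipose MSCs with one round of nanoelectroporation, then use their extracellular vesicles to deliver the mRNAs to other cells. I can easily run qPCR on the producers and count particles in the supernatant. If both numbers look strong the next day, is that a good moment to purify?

Go by the clock, and take the medium at 16 h. Both of your readouts stay impressive after the best-loaded EVs have already been released.

In your system, the mRNA in EVs tops out roughly 8 h after the pulse and then falls fast. The producers keep plenty of transcript past 24 h, so their qPCR signal misses that fall entirely. Particle output reaches its maximum later than cargo does, and poration triggers a surge even with no plasmid present. If you wait for a big count, you mix poorly loaded latecomers into the batch and get less mRNA per particle.

Why the cargo drops is unsettled, but collecting across its peak works regardless. A 0 to 16 h pool also catches peak release, and recipient cells make protein from those EVs.

Right after poration, add α-MEM containing 2% exosome-depleted FBS and incubate at 37 °C. Harvest all of it 16 h later, however good the cells look. Clear it for 30 min at 2000×g, then purify at 4 °C by tangential flow filtration followed by size exclusion.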